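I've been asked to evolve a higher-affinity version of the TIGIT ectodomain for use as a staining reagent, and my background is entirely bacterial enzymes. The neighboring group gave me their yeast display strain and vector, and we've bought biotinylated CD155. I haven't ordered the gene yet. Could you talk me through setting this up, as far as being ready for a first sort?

Start by showing that wild-type TIGIT displays and binds your CD155, then build the library. Get the vector map before ordering. Assuming the usual EBY100 strain and a pCTCON2-type Aga2p vector, order the yeast-optimized IgV domain (roughly residues 22 to 137 for human, checked against UniProt), without its signal peptide or a stop codon, in frame with the C-terminal myc tag. The vector supplies its own signal peptide. Check the ends against a structure too, since the annotated extracellular region can run past the fold, and a leftover hydrophobic stretch at either end can lower display and binding, probably by trapping the fusion inside the cell. If the membrane-proximal end looks hydrophobic, order versions with and without it and build the library on the better one. Add 40 to 50 bp of vector homology at each end. You'll also need anti-myc, a matching 488 secondary, streptavidin-PE and streptavidin-647.

Transform with lithium acetate and select without tryptophan, allowing two to three days for colonies. Grow in glucose medium (SD-CAA) at 30°C, then transfer to galactose medium (SG-CAA) at OD600 0.5 to 1 for 20 to 24 hours at 20°C. Stain a million cells in PBS with 0.1% BSA, using anti-myc and about 1 nM to 1 µM CD155 for an hour, then wash cold and add detection reagents on ice for 20 minutes. Include uninduced and no-CD155 controls, and borrow a known displaying clone. A myc-negative subpopulation is normal.

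Monomeric binding is weak, so little signal from wild type wouldn't be surprising. Preloading CD155 onto fluorescent streptavidin at 4:1 adds avidity and usually helps. If it still fails, check folding with a conformational anti-TIGIT antibody and try the opposite fusion orientation.

For the library, use error-prone PCR to give one to three amino acid changes per gene. Unlike in bacteria, there's no ligation: electroporate about 12 µg insert with 4 µg cut vector, and the yeast recombine them. Aim for at least ten million transformants by dilution plating, sequence 10 to 20 clones, and freeze aliquots.

For the first sort, induce and stain tenfold more cells than your library size, using streptavidin magnetic beads first if that exceeds sorter capacity. Collect roughly the top 1% for binding relative to myc. In later rounds, move to monomeric CD155 and alternate detection reagents to avoid selecting streptavidin binders.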